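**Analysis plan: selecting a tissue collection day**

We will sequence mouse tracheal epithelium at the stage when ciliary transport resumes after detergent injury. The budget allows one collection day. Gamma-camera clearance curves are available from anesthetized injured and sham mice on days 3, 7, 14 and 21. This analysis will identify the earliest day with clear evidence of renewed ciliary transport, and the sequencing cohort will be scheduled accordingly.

Choosing directly from these curves could send us to tissue that has no working cilia yet. Breathing can maintain roughly half of normal clearance in a denuded airway, and faster breathing can mimic repair. Subtracting the day 3 rate would also mislead, because airflow's added contribution fades as cilia recover.

The decision will therefore use new injured and sham cohorts, measured immediately after ketamine/xylazine euthanasia and confirmation of death. Bodies will remain horizontal at 37°C. We will deposit about 150 nL of technetium-99m sulfur colloid near the bifurcation and start a 15-minute recording within about 30 seconds. Each day's endpoint will be 100 × injured slope/sham slope, from the first five minutes of percent cleared. We will select the earliest day clearly exceeding freshly denuded controls, without assuming that the ratio is proportional to ciliary recovery.

Because support across laboratories is uneven, we will first confirm that euthanized shams approach their live rate and that euthanized, freshly denuded mice clear almost nothing. That pilot's variance will set group sizes.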